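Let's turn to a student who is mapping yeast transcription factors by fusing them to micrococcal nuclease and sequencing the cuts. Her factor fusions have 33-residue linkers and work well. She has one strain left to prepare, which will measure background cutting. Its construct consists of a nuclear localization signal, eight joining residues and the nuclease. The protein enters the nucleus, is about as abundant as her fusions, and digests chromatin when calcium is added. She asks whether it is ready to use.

When would eight residues worry us? They matter when a factor grips DNA and holds the nuclease at the end of a tether. If the attachment point sits far from the helix, a short tether may fail to reach, and a bound protein can leave no cuts. That explanation is plausible rather than proven, but the risk is why we default to a longer linker for factor fusions.

Now look at what her last construct contains. There is no DNA-binding factor in it. The enzyme diffuses through the nucleus and meets DNA directly, so those eight residues have no gap to bridge. She can use it as built.

She should process this strain alongside the others and stop digestion at the same time, about 30 seconds after calcium. For every library, she multiplies fragment-end counts by genome size divided by mapped fragments. Then she subtracts the free enzyme's profile from each factor's profile. This accounts for the cutting that accessible chromatin and the enzyme's own sequence preferences produce, which is exactly the job she made the strain to do.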